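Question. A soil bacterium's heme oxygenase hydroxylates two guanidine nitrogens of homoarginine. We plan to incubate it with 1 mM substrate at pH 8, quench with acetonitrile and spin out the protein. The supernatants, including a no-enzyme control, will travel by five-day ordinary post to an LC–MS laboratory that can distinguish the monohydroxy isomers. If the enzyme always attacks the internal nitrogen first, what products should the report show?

Model answer. Days separate the reaction from its measurement. Unstabilised molecules go on changing over such a gap, so the analyst finds too little of the original form and too much of its successors. Even in frozen plasma, apolipoprotein F slips off its lipoprotein carrier over months, creating a peak that fresh plasma lacks.

Here the vulnerable form is dihydroxyhomoarginine. The report may show little of it, and both monohydroxy isomers, since losing the internal hydroxyl would leave the terminal one. A strictly ordered enzyme would look unselective. The control cannot warn us, because it never contains the dihydroxy compound.

For homoarginine this is a suspicion, based on its close relative Nδ,Nω-dihydroxyarginine, which disappears without enzyme, probably by reverting to monohydroxyarginine. Before assigning an order, run the assay beside the instrument and analyse it promptly. Keep the protein-free supernatant at room temperature and reanalyse it against an internal standard after hours, a day and a week. Any isomer that grows as the dihydroxy compound falls has a nonenzymatic source.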